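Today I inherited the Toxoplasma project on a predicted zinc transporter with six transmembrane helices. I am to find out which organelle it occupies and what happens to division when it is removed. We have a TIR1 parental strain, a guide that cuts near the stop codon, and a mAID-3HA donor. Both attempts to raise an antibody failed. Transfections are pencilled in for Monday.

That donor could seemingly answer both questions, but I would be imaging wherever the fusion ends up. A degron may hold most of a multipass protein early in the secretory pathway, even at an end that accepts small tags. Normal plaques would not reassure me, since a trickle of delivered protein might suffice.

So Monday needs a second transfection with 3HA alone, keeping the strain, guide, arms, linker and untranslated region identical. I will name the organelle from that line, co-staining dividing and nondividing parasites.

Beside it I will image untreated degron parasites, including endoplasmic reticulum and Golgi markers. For each cell, I will divide background-subtracted HA within each marker mask by total HA, then ask whether the lines differ more than sibling clones do. If so, the small tag provisionally wins, pending another tag position. The precedent is thin, so they may well agree.

A misplaced fusion can still serve for the division experiment, provided the line behaves normally untreated, degrades the protein efficiently and is rescued by a degron-free copy. I will confirm its phenotype by independent knockdown.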